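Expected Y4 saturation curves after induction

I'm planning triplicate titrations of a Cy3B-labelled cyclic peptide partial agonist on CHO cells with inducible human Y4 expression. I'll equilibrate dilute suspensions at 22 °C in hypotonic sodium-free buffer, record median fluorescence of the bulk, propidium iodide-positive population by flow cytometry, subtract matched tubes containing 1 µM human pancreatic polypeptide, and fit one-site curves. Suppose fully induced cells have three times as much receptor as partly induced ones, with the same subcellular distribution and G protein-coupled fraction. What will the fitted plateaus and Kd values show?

My first thought is that propidium iodide-positive cells are usually the ones I would exclude. Here, though, they are the bulk population, as expected in a hypotonic buffer, so I am effectively measuring binding to permeabilised cells. A receptor needs no living cell to bind a peptide. Leakiness could expose internal receptors and wash out GTP, which, along with the absence of sodium, favours high-affinity agonist binding. That may shift the Kd appreciably from its value in intact cells. To distort this comparison, however, it would have to act differently at the two induction levels, and both the receptor distribution and the coupled fraction are the same. Extra nonspecific staining should be removed by the matched competitor tubes.

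I also wonder whether tripling the receptor could deplete free probe and raise the fitted Kd. As a rough example, 100,000 cells per millilitre carrying 300,000 receptors each provide 0.05 nM sites. That is minor for a Kd near 1 nM and would matter only if the Kd approached the site concentration. With dilute suspensions, I expect little effect.

Each cell's specific fluorescence should therefore be proportional to its receptor number multiplied by the same fractional occupancy. I expect the fully induced cells to give a plateau about three times as high, with essentially the same fitted Kd, so the curves should overlap when scaled to their plateaus. I would report that Kd as the apparent affinity for permeabilised cells in sodium-free buffer, which may be tighter than under physiological conditions.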